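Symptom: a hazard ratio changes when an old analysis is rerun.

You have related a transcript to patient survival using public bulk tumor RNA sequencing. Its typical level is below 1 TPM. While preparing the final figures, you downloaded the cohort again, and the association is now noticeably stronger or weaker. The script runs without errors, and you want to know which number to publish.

Likely cause: The downloads may come from different pipelines. With few reads, annotation and read assignment can plausibly matter as much as biology. Standard quantifications of the same patients can correlate at only about 0.4. Adjusting the pseudocount leaves ranks unchanged and will not help.

Diagnosis: Trace how each file was produced, and confirm that you hold two separately processed versions. Restrict both to shared primary tumors, matching aliquots where possible. Compute Spearman and Pearson correlations and the proportion of patients on the same side of the median. Chance gives about half.

Remedy: Retain your originally planned source as primary. Put both on a log scale without logging anything twice, then standardize each within the shared patients as z = (x − mean)/SD. Fit Cox models with identical patients, covariates and strata. Publish both per-SD hazard ratios, their intervals, the agreement statistics and the pipeline releases. If the conclusions diverge, label the finding processing-sensitive.

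Limits: This cannot identify the more accurate file or exclude specimen differences. Evidence on how many genes behave this way is thin.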